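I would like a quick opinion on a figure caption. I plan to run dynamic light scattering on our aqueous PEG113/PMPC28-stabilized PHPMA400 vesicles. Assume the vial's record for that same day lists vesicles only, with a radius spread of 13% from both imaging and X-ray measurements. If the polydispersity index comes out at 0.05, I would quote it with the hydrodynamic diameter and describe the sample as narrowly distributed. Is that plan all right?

Yes, go ahead. A low index misleads when it stands in for knowledge of shape and width, because in these dispersions a mixture of spheres and vesicles can score as low as uniform vesicles. Your vial is already known to contain only vesicles, and its measured spread of 13% is relatively narrow. The light scattering result would simply agree with that. Make your usual measurement at 0.1% w/w in deionized water, quote the diameter and index, and keep "narrowly distributed" in the caption.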